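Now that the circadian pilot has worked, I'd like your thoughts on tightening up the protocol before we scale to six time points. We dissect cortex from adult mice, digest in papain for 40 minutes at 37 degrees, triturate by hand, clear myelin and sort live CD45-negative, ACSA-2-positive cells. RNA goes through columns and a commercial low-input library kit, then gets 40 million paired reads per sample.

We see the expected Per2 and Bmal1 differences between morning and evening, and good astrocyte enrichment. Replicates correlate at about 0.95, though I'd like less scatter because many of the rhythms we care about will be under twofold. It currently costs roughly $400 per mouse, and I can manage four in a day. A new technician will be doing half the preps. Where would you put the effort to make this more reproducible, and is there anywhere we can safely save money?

I'd put most of the effort into the digest and the batch design, and save money on sequencing depth. The pilot sounds healthy, though a correlation of 0.95 says little about your power to detect small rhythms.

1. Protect the time of death in the RNA. Forty minutes at 37 degrees induces immediate early genes, including Per1. Add actinomycin D (about 5 µg/ml) from dissection through digestion, and keep the other steps cold. Compare with and without on split cortices first, checking Fos, Per1 and yield. A cold-active protease is an alternative, but needs the staining and recovery revalidated.
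2. Standardise trituration with a dissociator programme, or fixed tip bores and stroke counts. Use single lots of papain and antibody, the same cell number and a constant interval from death to lysis.
3. Share one gate around the ACSA-2-high population, using forward and side scatter to help exclude intermediate events. These can carry neuronal and endothelial RNA despite good astrocyte enrichment, so collecting a varying share could add noise. To see whether it matters in your cortex preps, check whether Snap25, Syt1 and Pecam1 track the intermediate fraction in your pilot sorts.
4. Spread each time point across days and both operators. Cabinets with staggered light cycles let you collect different phases during working hours, after at least two weeks of entrainment. Collect dark-phase mice under dim red light.
5. Have the technician and yourself each process one hemisphere from two or three mice. This exposes handling differences before they affect the study.
6. Freeze lysates, then extract and make libraries in balanced batches, with batch included in the rhythm model.
7. Drop to about 20 million read pairs, after downsampling the pilot to confirm that your genes of interest hold up. If you only need gene counts, early-barcoded 3-prime libraries with UMIs can save considerably more, at the cost of isoform information. Half-volume library reactions are also worth testing on spare RNA.

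Spend the savings on mice. I'd plan on five or six per time point, refining that with the pilot variance, and keep the myelin removal and viability stain. If four preps a day proves limiting, snap-freezing cortex and sorting nuclei later separates collection from processing, but it measures nuclear RNA and would need a new pilot.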